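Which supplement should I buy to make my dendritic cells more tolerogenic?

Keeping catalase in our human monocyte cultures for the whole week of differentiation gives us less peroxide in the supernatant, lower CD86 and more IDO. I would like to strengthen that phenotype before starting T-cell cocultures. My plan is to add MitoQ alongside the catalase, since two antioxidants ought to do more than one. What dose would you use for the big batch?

Run a pilot first, because MitoQ may undo the phenotype you want. Days of extracellular scavenging can raise the oxidant signal inside these cells, apparently because they increase their own production. Your low CD86 and high IDO may depend on that rise.

Split each donor's monocytes into vehicle, catalase, MitoQ and catalase plus MitoQ. Start around 20 nM MitoQ, titrating for reduced oxidant signal with preserved viability. In the same cultures, measure medium H₂O₂ with Amplex UltraRed and peroxidase, and cellular oxidants with CellROX. Subtract each condition's unstained median, then divide by the donor's corrected vehicle value. Read CD86 and IDO alongside.

If catalase brightens the cells and MitoQ moves both markers back toward control values, increased intracellular oxidants are implicated, and you should leave MitoQ out of the batch. If MitoQ mimics or strengthens catalase's effect, oxidant loss is more plausible and your combination makes sense.

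The evidence for this response is limited, and the responsible oxidant is unknown, so let your pilot decide.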